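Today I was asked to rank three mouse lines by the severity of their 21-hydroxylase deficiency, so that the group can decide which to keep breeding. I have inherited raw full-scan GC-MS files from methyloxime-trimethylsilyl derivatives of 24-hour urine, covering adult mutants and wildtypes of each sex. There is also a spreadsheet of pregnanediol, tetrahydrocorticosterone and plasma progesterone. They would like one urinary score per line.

First I must go back to the raw files and find tetrahydroprogesterone with three extra hydroxyls, tentatively placed at 6, 11 and 16. It marks the deficiency in males and females alike. The spreadsheet follows human expectations, which underestimate how heavily mice hydroxylate surplus progesterone. Pregnanediol is still worth a look, but I cannot assume it carries the signal.

I'll extract the calculated ions, m/z 683, 652 and 562, and compare genotypes within each line and sex. Tetrahydrocortisol could give those too, so I need the retention index and full spectrum before picking ions to integrate. With no standard, my identification stays provisional and my numbers semiquantitative.

A ratio over tetrahydrocorticosterone is out, because even wildtype males would have no detectable denominator. That column can only corroborate the female results.

I'll score each line by its marker excess over same-sex wildtypes. Evidence for this peak comes from just one line and age, and it is not a validated severity scale. Before anyone retires a line, I want the ranking to agree with plasma progesterone and hold in fresh animals.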